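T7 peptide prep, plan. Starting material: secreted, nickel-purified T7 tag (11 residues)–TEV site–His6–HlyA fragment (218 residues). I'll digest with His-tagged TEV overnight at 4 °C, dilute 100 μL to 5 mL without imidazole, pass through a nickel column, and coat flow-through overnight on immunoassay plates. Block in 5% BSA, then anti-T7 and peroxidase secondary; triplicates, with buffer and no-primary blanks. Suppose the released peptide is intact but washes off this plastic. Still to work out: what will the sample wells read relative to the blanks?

Uncut fusion carries the same T7 epitope and, at roughly 26 kDa, should stick to plastic even though the 17-residue released peptide does not. Could enough reach the plate to mimic peptide binding?

It would have to escape both TEV and the column. It retains His6 and has already bound nickel once, and the 50-fold dilution takes even 250 mM imidazole down to 5 mM, so recapture should be efficient. As a rough estimate, 20 μg of starting fusion, 95% cleavage and 99% capture would leave 10 ng in 5 mL, or 0.2 ng per 100 μL well. That is hundreds of times below a usual coating dose and around the detection limit, so it should add a faint signal at most.

The free peptide will be lost during washing and blocking, leaving anti-T7 essentially nothing to bind. Sample wells should therefore read at or close to the buffer and no-primary blanks, even if the prep worked perfectly. To detect the peptide, I'll couple it covalently to an amine-reactive plate or use it in solution to compete for anti-T7 against coated fusion.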